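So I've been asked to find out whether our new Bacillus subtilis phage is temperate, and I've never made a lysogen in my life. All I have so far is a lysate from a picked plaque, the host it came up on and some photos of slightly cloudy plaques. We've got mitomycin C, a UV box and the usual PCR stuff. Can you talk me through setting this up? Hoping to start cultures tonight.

The plan is to isolate survivors and show that they're immune and still release phage after purification. Tonight, start the host in LB at 30 to 37 °C and streak a plate.

1. Tomorrow, grow it to mid-log, pour an overlay and spot 10 µL of lysate dilutions. Incubate for one to two days.
2. Streak from the cloudy centers, then take about ten colonies through three single-colony restreaks to shed free phage.
3. Patch them onto a host lawn, alongside uninfected host. A halo indicates phage release.
4. Spot phage dilutions onto each candidate's lawn. Lysogens should be immune and release phage, whereas resistant mutants release none.
5. Treat candidates and the parent at OD600 0.2 to 0.3 with 0.5 µg/mL mitomycin C (toxic, so wear gloves), keeping untreated controls. After three to four hours, filter and titer on the parent, looking for a rise of tenfold or more.

Trust plaques over lysis, because many B. subtilis strains, including 168, carry the defective prophage PBSX and lyse with mitomycin C anyway.

Stable immunity plus phage release is good evidence even without induction. Sequence the phage and a candidate to confirm a prophage, since carrier states can mimic lysogeny, then design PCR primers. If you get no candidates, screen more colonies at both temperatures before calling it virulent.

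Alongside this, plaque-purify three times and repeat the test with that stock, since a second, lytic phage could kill your lysogens. Mixtures can survive even that, so sequence the stock you tested and check the de novo assembly for a second well-covered phage genome.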